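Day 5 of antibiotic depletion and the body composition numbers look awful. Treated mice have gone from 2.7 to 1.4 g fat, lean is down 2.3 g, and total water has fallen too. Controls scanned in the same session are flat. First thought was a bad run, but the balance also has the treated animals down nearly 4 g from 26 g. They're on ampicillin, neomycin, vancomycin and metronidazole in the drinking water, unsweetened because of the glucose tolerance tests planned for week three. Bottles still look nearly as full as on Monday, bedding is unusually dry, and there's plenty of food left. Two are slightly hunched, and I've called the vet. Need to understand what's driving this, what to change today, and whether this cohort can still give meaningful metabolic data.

They've almost certainly stopped drinking because metronidazole is bitter, then stopped eating. The lean loss is largely water, and the fat loss reflects underfeeding.

Give plain water, gel and moist chow on the floor now. At 15% loss with hunching, they need the vet today for warmed fluids and assessment against your humane endpoints. Provide warmth, check the sippers flow and weigh twice daily.

I wouldn't trust this cohort's week-three tolerance tests, since dehydration and refeeding confound depletion. With vet approval, full recovery and new baselines, they could provide pilot data.

For definitive data, start fresh without metronidazole, using ampicillin 1 g/L, neomycin 1 g/L and vancomycin 0.5 g/L. Weigh mice and bottles daily, and confirm depletion by faecal 16S qPCR. If they still refuse, use gavage with vehicle-gavaged controls.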